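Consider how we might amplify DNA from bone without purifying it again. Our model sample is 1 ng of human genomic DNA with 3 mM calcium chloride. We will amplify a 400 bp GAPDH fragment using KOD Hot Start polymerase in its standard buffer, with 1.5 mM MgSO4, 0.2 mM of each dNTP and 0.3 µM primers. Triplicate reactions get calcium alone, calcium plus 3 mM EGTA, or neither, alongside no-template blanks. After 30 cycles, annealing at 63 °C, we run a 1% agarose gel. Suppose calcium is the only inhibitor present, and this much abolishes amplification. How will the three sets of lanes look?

Let's list what separates the rescued tube from our clean control. We have added calcium and a chelator, and we are assuming that they cancel. Could EGTA take the magnesium too? Our dNTPs total 0.8 mM and already bind a good share of the 1.5 mM magnesium, so losing several tenths of a millimolar could matter.

But EGTA prefers calcium by roughly a hundred thousandfold or more, and we have one calcium for every EGTA. Almost all the chelator is therefore occupied, leaving free calcium at roughly micromolar levels. Even a 5% excess of EGTA gives us only 0.15 mM spare chelator, which binds magnesium weakly. That is unlikely to spoil the reaction.

The other difference is that EGTA releases protons as it binds calcium, up to about 6 mM here. With a pH-adjusted stock and tens of millimolar buffer or more, we expect a modest shift that the polymerase should tolerate.

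So we should see a clear 400 bp band in the three lanes with neither additive, no band with calcium alone, and a restored 400 bp band with calcium plus EGTA, at or near control brightness. The no-template blanks should have no product.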